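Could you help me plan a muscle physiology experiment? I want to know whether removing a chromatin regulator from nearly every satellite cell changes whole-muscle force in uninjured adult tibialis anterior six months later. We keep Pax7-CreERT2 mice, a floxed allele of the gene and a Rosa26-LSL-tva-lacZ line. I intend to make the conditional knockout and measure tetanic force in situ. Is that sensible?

Use the conditional knockout as you intend. Your question requires gene loss across nearly the whole satellite cell pool, and that settles the choice.

There would be a shortcut to consider if you were scoring individual labeled cells. Tail-vein RCAS, for all its bias toward dividing cells, reaches enough TVA-expressing satellite cells in uninjured adult tibialis anterior for that purpose, though experience varies among labs and it needs a local pilot. But enough cells to count doesn't mean most of the pool. Normal force after partial delivery could simply reflect the cells you missed.

Breed Pax7-CreERT2 mice homozygous for the floxed allele, along with Cre-positive controls carrying the wild-type gene. Match the groups for age and sex, and give both the same tamoxifen course. Verify deletion in sorted satellite cells soon after induction and again at six months, since cells that escape recombination can persist. Measure force blind to genotype, and report it both as an absolute value and relative to muscle cross-sectional area. Go ahead and set up the crosses.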